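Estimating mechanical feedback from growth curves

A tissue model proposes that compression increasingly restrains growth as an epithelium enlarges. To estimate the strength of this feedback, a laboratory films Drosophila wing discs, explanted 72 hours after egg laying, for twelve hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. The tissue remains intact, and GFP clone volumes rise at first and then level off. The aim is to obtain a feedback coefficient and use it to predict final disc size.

Most analysts would begin by fitting the model to the flattening curves. That fit assigns any slowing caused by the medium to mechanics, which would exaggerate the feedback and predict too small a disc. Low-ecdysone medium was designed chiefly for older discs, and young ones can slow in it without visible damage.

Before fitting, repeat the culture with adenosine deaminase at 8.3 ng/ml, adding 41.5 µl of a fresh 10 µg/ml dilution to 50 ml of medium. Extracellular adenosine can restrain fly cell proliferation, and larvae normally remove it with secreted deaminases. The reported benefit in young discs is qualitative, so give siblings either enzyme or vehicle from dissection onward. Score late volume growth and mitoses, including unimaged discs to reveal light damage.

Plot ln(V₂/V₁)/(t₂ − t₁) hour by hour. If the enzyme prolongs growth, the original plateau depended on the medium and cannot supply the coefficient. Use the supplemented curves, accepting that they may show too little slowing to constrain final size. If nothing changes, examine oxygen, pressure from the mount and insulin signalling before crediting intrinsic feedback.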